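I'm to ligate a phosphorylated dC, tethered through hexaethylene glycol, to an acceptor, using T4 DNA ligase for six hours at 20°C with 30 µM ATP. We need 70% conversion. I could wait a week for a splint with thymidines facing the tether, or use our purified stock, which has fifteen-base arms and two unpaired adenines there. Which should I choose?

A stack of bases across from a flexible link makes me pause. If the stack outreaches the link, it probably keeps the ends from meeting. Six adenines across this tether give about a fortieth of the product that six thymidines do.

But the stack has to be too long for that to matter. Two bases span 18.6 Å, and the tether typically covers about 19 Å, so nothing needs to loop out. With dC, two adenines give around 85 to 90%, comfortably above our target.

I'll use the stock splint today, with 3.3 µM substrate, 4 µM ligase and 1.25 equivalents each of splint and acceptor.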